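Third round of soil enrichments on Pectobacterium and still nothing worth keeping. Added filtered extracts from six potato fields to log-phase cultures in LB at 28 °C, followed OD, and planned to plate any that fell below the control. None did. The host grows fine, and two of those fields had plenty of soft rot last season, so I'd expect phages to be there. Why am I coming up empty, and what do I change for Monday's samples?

My best bet is that your OD screen is discarding positives. A few phages can multiply substantially without denting the culture before it reaches stationary phase, so plate every enrichment. Filtering first also loses phages bound to soil, and a single host may miss those present.

For Monday:

1. Collect rotting tubers, cull pile soil or wash water if you can, since phage numbers fall once the host declines.
2. Enrich without filtering. Add 5 to 10 g of soil and 0.5 mL of overnight culture to 40 mL of LB with 2 mM each of CaCl2 and MgSO4. Shake overnight at 25 °C.
3. Use several Pectobacterium strains in separate flasks, ideally including isolates from those fields, because host ranges are often narrow.
4. Spin, filter at 0.45 µm, and spot 10 µL of neat to 10^-6 dilutions on 0.5% top agar lawns. Pick any individual plaques.
5. Passage negatives once more on fresh host and plate again.

If you have a known phage, spike about 100 PFU into a spare soil sample. Recovering it points to your samples or host as the problem, while losing it points to the method. If the fields stay negative, try potato processing effluent or sewage.

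Any old enrichments still in the fridge are worth filtering and spotting today, as you may already have phages.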